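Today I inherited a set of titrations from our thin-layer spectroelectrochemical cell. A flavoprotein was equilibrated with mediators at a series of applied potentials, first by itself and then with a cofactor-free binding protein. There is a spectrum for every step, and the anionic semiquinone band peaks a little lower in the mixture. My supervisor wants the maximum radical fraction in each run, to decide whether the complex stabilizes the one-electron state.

The essential step is to count the radicals by electron paramagnetic resonance (EPR), with and without the binding protein. I will poise matched samples at potentials around each maximum and freeze them anaerobically. Using the same nonsaturating settings throughout, I will convert double integrals to concentrations with a spin standard, then divide by flavoprotein concentration. Resting protein and mediator blanks will show which signals to exclude.

The lower band cannot settle the matter, because a complex can contain more semiquinone and still absorb less. Fitting with free-protein spectra could then turn stabilization into apparent destabilization, however well I control the potential.

I will measure that optical contribution away from the electrode. After preforming semiquinone with dithionite, I will add the partner anaerobically without additional reductant and compare the spectrum with the dilution-adjusted sum of the two alone, checking by EPR that no radical disappeared. Any shortfall corresponds to a concentration error of ΔA/(Δε × path length), where Δε is semiquinone minus oxidized.

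With just one protein pair as precedent, I should assume neither effect's direction.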